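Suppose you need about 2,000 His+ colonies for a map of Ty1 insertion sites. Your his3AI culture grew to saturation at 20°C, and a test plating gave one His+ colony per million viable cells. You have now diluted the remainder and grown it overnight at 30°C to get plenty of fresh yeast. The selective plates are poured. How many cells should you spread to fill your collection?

Most of you will say two billion, and you will probably come up short. Warmth suppresses new events, but it does not lock in the old frequency. The more the population doubles, the smaller its His+ fraction becomes. A fitness cost is the likely reason, though that is unproven.

So spread two billion cells, and also six billion and twenty billion, over enough plates to avoid crowding. Those are only brackets. To calibrate, measure the frequency before regrowth, f0, and afterward, f1. Get the doublings, g, from log2 of final over initial colony-forming units. The dilution alone misleads you, because many stationary cells never restart. Retention per doubling is w = (f1/f0)^(1/g), and for a similar regrowth you need 2,000/(f0 × w^g) cells.

Next time, grow larger batches at 20°C, give each about eleven doublings from 5,000 cells/mL, and plate directly in mid-exponential phase. You avoid the regrowth, and you also avoid early stationary phase, where the apparent rate can already be some six times lower.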